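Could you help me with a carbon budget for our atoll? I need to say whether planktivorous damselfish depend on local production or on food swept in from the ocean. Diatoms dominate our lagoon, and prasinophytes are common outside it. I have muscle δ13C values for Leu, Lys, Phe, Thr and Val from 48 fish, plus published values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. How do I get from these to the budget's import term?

Ask your laboratory for isoleucine (Ile) before budgeting anything. Those four algal groups separate without Lys, but with your five amino acids, expect diatoms and prasinophytes to overlap, making imported and local carbon look alike.

This rests on one culture library, so check it. Fit linear discriminants to the cultures with and without Ile, each time subtracting every sample's mean across the amino acids used. Compare cross-validated diatom–prasinophyte errors. If the pair merges and Ile is unobtainable, pool them and leave imports unestimated. Even with Ile, assignments indicate resemblance rather than carbon fractions.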